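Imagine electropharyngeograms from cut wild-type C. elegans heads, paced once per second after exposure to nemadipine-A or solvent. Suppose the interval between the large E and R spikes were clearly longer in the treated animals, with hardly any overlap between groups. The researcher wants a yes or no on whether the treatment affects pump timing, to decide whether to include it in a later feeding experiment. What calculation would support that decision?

An electropharyngeogram arises from currents that flow as pharyngeal muscle changes voltage. Depolarization at contraction onset produces E, corpus repolarization produces R, and terminal bulb repolarization produces the later, smaller r. For any pump, therefore:

E-to-r = E-to-R + R-to-r.

An unchanged first term cannot establish an unchanged total. That matters when briefly treated wild-type heads show flat E-to-R, although nemadipine-A lengthens filmed contractions in paced worms. Results vary between labs, so such a null calls for checking r in one's own traces, or filming.

Here, however, the first term clearly changes, and the question is only whether timing is affected. No value of R-to-r could undo the fact that the corpus repolarizes later. The usual calculation is therefore enough.

Drop the first five pumps from each head, subtract the time of E from that of R for the rest, and average per animal. Subtract the control mean from the treated mean, and report the difference with a confidence interval and a two-sided test. With the separation described, conclude that timing is affected and include the treatment.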